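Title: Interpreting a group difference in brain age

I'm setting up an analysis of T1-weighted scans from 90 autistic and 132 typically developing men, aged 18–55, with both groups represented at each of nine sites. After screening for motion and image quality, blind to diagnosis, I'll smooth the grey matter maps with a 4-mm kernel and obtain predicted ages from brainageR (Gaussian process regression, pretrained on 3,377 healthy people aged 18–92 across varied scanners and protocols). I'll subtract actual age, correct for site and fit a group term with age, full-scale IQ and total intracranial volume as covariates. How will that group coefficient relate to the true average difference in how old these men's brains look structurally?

Each man's gap combines how old his brain looks relative to his age, any systematic offset from the model or scanner, and measurement noise. The group coefficient is a difference between adjusted means, so errors shared by both groups cancel, while random errors widen the confidence interval without pushing the estimate either way.

The natural worry with a pretrained model is that it may be miscalibrated on your scans. It could easily read a few years high or low on a given scanner. To create a group difference, however, that error would have to fall unequally on the groups. Both are scanned at every site and you correct for site, so scanner offsets can be separated from diagnosis, as long as the two are estimated together. Blind quality screening also limits the main remaining route for unequal error, which is motion.

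Age predictors also pull their estimates towards the training mean, making young people look older and older people younger. Your age covariate removes that trend from the comparison. It does not undo the compression of the scale. As a rough illustration, if predicted age rises by 0.9 years per actual year, a structural shift equivalent to two years of ordinary ageing reads as about 1.8. For a model trained on thousands of varied scans across a wide age range, I would expect that effect to be modest. By comparison, if the residual standard deviation is roughly five years, your sample gives a standard error near 0.7 years and a 95% interval of about ±1.4 years.

The coefficient should therefore be a good estimate of the true average difference in how old the brains look, for men of the same age, IQ and intracranial volume. It may lie slightly closer to zero, but sampling error should be the larger uncertainty.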